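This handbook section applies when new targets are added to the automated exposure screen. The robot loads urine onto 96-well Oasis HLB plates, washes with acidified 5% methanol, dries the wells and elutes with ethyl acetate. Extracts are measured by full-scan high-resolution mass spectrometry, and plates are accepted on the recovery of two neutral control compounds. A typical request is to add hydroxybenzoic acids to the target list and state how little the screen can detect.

Compare plate chemistries before assigning a spike level or reporting limit. With this solvent program, HLB can almost completely lose certain acidic or phenolic targets on a plate whose controls pass. Budget for roughly 10% recovery of a new phenolic acid until it is measured. That figure is only loosely supported, and acidity alone does not identify which compounds will suffer.

1. Set up HLB and at least one different sorbent, such as Bond Elut Plexa, with all old and new targets. This step matters most, because Plexa can rescue a phenolic acid yet lose most of a polar neutral.
2. On each plate, assign pooled urine to blank wells, three wells spiked before extraction and three spiked in the collection plate. Both spiked sets then experience the same ion suppression.
3. Compute recovery as 100 × area from the first spiked set / area from the second. Use labeled analogs for hydroxybenzoic acids, which occur naturally in urine. Investigate values well over 100% as possible interference.
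4. Collect the flow-through, the wash and an extra methanol or ammoniated methanol elution in separate plates. A target in the flow-through or wash was poorly retained, while one in the extra elution was left behind by ethyl acetate.
5. Correct major losses with a different sorbent or eluent, because a larger spike cannot improve detection in specimens. HLB may still work with a methanolic or basic eluent. Where targets conflict, serve those needing the lowest limits and assign the others their own labeled standards.
6. Increase wash methanol by five percentage points at a time, and keep the last strength at which nothing declines. A single increment can wash out a weak base.
7. Determine the matrix factor, which is collection-plate spike area / solvent standard area, in dilute and concentrated urines. Even a fully recovered target can be heavily suppressed.
8. Base spike levels on recovery multiplied by matrix factor, and verify precision at the lowest level, so that the stated limit reflects the whole procedure.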